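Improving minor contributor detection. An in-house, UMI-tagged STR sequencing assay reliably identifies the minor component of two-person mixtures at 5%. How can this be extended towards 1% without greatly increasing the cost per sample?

My best bet is to recover more input molecules, reduce stutter during tagging and model the rest by allele sequence, before buying more reads. At 1 ng, a 1% contributor supplies only one or two copies of each heterozygous allele. With 30% conversion into usable UMI families, roughly 60% of those alleles will be missed at any depth.

Check your existing data first. Few families per locus indicate poor recovery, mostly singleton families indicate insufficient sequencing, and plentiful families with persistent background indicate stutter or other errors.

1. Increase input to 5–10 ng where available. At the same conversion, that gives about 2–5 families per minor allele. For scarce samples, concentrate the extract, minimise cleanups before amplification and rebalance weak primers.
2. Compare tagging polymerases on the same single source DNAs, holding the adapter enzyme fixed. The tagging enzyme can matter more despite its few cycles, because early slippage survives consensus. Fidelity and processivity don't reliably predict stutter: SuperFi II can give about twice as much as Phusion Hot Start II, though both proofread and have DNA-binding domains. Start with Phusion, but the gap may differ on your panel, so measure consensus stutter, substitutions and family yield.
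3. Model residual stutter using 30–50 single source samples, which you may already have if the enzymes are unchanged, and recheck with new lots. Fit it by locus and longest uninterrupted repeat, and call full sequences, including flanks, to separate minor alleles from stutter of the same length.
4. Tighten consensus calling. Merge UMI sequencing errors, start with at least three reads per family, and aim for about ten on average. Minimise tagging cycles to limit early slippage.
5. Combine evidence across loci with probabilistic genotyping calibrated for UMI counts, conditioning on the major profile where justified. Alleles in the major's stutter positions will remain weak evidence.
6. Control cost by sequencing in two stages. Run everything at normal depth, then resequence only ambiguous libraries whose family counts are still rising with read number.

Validate with mixtures at 5%, 2%, 1% and 0.5%, using several donor pairs in triplicate at realistic inputs. Include independent single source samples and blanks to measure false positives, and use unique dual indexes, since index hopping matters at this level. State the detection limit together with the DNA input.

If stutter remains limiting, add microhaplotypes, which avoid it but cannot be searched against STR databases. For a male minor in a female background, Y-STRs are the cheaper and more sensitive route.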